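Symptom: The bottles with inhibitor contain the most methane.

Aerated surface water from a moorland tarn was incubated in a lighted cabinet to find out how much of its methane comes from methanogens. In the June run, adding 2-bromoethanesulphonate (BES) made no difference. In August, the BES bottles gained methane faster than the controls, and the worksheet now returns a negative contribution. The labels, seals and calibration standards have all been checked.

Likely cause: BES itself can boost methane production in oxygenated water under light, sometimes more than tenfold, with no sign of active methanogens. The worksheet's control-minus-BES value is really eM − S, the blocked fraction (e) of methanogenesis (M) less the stimulated production (S). It turns negative whenever stimulation outweighs inhibition.

Remedy: Keep the August data and relabel both results as net BES effects. Reopen June too, since successful inhibition could have been balanced by stimulation. Do not use August to correct June, because the response varies.

Next, test for methanogens independently. Sample fresh incubations, particularly the controls, at the beginning and end for mcrA and methanogen 16S rRNA genes and transcripts. Finding none at adequate sensitivity argues for a small role. Finding expression together with lower production under BES indicates some role of unknown size.

To investigate the increase, add dark bottles with and without BES, and a bright treatment at about 500 µmol photons per square metre per second. Similar rises under BES and bright light hint at phototrophs, but that mechanism is unproven, and light also suppresses methane oxidation.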